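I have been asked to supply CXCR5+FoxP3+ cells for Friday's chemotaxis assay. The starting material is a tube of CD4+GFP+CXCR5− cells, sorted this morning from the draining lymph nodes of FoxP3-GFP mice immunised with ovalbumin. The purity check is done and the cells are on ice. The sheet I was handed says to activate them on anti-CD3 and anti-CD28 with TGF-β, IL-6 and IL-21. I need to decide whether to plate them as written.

Before thawing the cytokines, I should consider whether FoxP3 will survive them. IL-6 and IL-21 cause trouble when FoxP3 is induced in culture from naive mouse CD4 cells. They erode it, even when added after Treg induction, and leave mostly FoxP3-negative cells in the CXCR5 gate. With naive cells, I would use a single 3.5-day activation with TGF-β, anti-IFN-γ and anti-IL-4, neither adding nor blocking IL-2.

My cells, however, were already Tregs when they came out of the immunised mice. Such cells keep FoxP3 and gain CXCR5 when they receive IL-6 and IL-21 together with TGF-β. There is no culture-induced FoxP3 to protect in this tube, so the sheet suits the material.

I will plate them this afternoon with all three cytokines at the listed doses. At harvest, I will stain for CXCR5 and fix a small aliquot for intracellular FoxP3, as I always do because GFP can outlast the protein. The live CXCR5+GFP+ cells will then go into the chemotaxis assay.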